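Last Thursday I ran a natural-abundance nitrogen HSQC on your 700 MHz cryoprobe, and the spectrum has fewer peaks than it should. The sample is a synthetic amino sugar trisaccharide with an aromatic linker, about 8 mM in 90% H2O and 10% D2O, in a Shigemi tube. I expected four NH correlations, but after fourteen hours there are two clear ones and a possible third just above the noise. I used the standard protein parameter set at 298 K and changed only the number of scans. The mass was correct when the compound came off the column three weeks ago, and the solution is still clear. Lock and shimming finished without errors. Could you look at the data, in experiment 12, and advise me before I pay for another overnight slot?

Please hold off on another overnight slot. I can't open experiment 12 from here, but my best bet is that the protein parameters don't suit one of your NH groups, with exchange weakening another. Your sample is equivalent to about 30 µM labeled material, so modest losses matter.

These are the causes I'd check, in order:

1. A nitrogen may be outside the window. Protein sets cover roughly 100 to 135 ppm, which suits acetamides, but carbamates and aryl amines usually lie around 60 to 110 ppm. Distant signals fold and are weakened by off-resonance pulses. Move the carrier and widen the window to suit your linker.
2. A proton may be exchanging with water. Measure the pH, adjust to about 5 for amides if the compound tolerates it, and run at 278 to 283 K with water flip-back and no presaturation. If your linker is 2-aminobenzoic acid attached by reductive amination, its NH may instead need alkaline pH to slow exchange, so check proton spectra from pH 6 to about 10, watching each amide too. Free amino groups will normally remain invisible, so check that your four don't include one.
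3. Two peaks may overlap, as sugar acetamides often do. See whether either clear peak is elongated or unusually strong. More nitrogen increments or a different temperature may separate them.

The quickest test is a short slot for proton spectra with WATERGATE at 298 and 278 K, plus a brief TOCSY to distinguish NH signals from aromatics. Four sharp NH signals at 298 K point to the settings, signals that grow on cooling indicate exchange, and a double integral indicates overlap. A matching proton shift would also support your possible third peak. Repeat the mass only if you see unexpected signals.

Rebook once the NH protons are visible, with calibrated pulses, a 1.5 s recycle delay and only as many increments as you need. If one stays missing, try a long-range nitrogen HMBC, although it is less sensitive. If you only need to confirm the structure, carbon HSQC and HMBC will be cheaper.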